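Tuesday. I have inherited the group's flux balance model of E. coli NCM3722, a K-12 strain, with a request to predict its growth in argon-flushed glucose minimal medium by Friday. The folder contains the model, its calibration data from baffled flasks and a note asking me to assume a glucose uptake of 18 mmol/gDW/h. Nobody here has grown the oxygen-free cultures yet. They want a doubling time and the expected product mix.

Baffled flasks mean that the ATP maintenance was fitted aerobically. It is a residual, so it carries any excess ATP credited to respiration. The total runs to about 70 mmol/gDW/h in fast aerobic growth, while fermentation needs about 20, nearly regardless of growth rate. If I only close oxygen, my growth prediction could be a third to a half too low.

Lacking anaerobic data, I'll set growth-associated maintenance near zero and the non-growth-associated bound near 20, then vary both. I must change ATP, water, ADP, phosphate and protons together and retain building-block ATP. Protein polymerization is already covered, so none of the old charge goes back in.

Is the uptake high enough? At 2.5 ATP per glucose, maintenance takes 8 of my 18 mmol/gDW/h, which leaves room for growth.

Other groups' findings are mixed, so Friday's answer is provisional. I'll request anaerobic measurements at several growth rates, refit slope and intercept from glucose uptake, and hold back acetate, ethanol and formate to see whether the fit holds for our strain.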